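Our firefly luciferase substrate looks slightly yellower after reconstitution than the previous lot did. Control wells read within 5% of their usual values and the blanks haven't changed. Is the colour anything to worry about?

No, not with controls within 5% and unchanged blanks. D-luciferin is naturally pale yellow in solution, and the shade varies with small differences in pH, concentration and formulation between lots. Degradation that mattered would show up as lost light output, so carry on using it.

Note the lot number, reconstitution date and today's control values as your baseline. Freeze single-use aliquots protected from light, at -80 °C unless the kit says otherwise. Thaw them at room temperature and let them equilibrate fully before reading, since cold reagent can change the signal by more than the difference you're seeing. Stick to one lot within an experiment, or normalise to controls on each plate.

I'd only replace it if it keeps darkening in storage, turns cloudy or starts giving steadily lower control readings.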